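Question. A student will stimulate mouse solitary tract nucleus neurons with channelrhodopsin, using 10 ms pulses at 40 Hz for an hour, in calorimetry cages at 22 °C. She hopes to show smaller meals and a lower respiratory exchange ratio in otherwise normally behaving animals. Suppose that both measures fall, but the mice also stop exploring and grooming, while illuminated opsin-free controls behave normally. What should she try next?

Model answer. Her protocol samples just one point, high on the range of possible activity. Circuits worked that hard may quieten the entire organism, concealing whatever narrower job they perform at moderate rates.

The stillness could mean that metabolism is depressed, which would itself reduce eating and favour fat as fuel. She might overstate the feeding effect, or abandon a real feeding circuit as nonspecific.

This happens with hM3Dq in BDNF neurons of the same nucleus. A routine 1 mg/kg of clozapine N-oxide can bring on a torpor-like state, probably through excessive drive, while about 0.03 mg/kg lowers intake and exchange ratio without detectably lowering expenditure or temperature. Whether light acts similarly needs testing, and drug doses cannot be converted into frequencies.

She should titrate downwards, for example through 40, 20, 10, 5 and 2 Hz, with a no-light session. At each setting she should follow expenditure and body temperature before, during and after stimulation. Her feeding and fuel claims should rest on the weakest effective setting that preserves both.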